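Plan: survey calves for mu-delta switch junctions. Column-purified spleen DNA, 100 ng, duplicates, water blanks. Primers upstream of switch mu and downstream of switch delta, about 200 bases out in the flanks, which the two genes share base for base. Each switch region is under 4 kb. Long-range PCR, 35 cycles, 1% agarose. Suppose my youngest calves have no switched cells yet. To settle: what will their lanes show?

I start with what enters the tube. Roughly 15,000 cells' worth of DNA is present in 100 ng, and without switching, each cell supplies intact mu and delta switch regions. Column purification leaves fragments of typically tens of kilobases, so most of those regions survive.

The design assumes that the primers sit too far apart until recombination brings them together. But the flanks are identical, so my forward primer also binds upstream of switch delta, and my reverse primer also binds downstream of switch mu. Each unrearranged region therefore has its own inward-facing pair, giving a product of its length plus about 400 bases, under roughly 4.4 kb. Repeats may lower the yield, but with roughly 30,000 copies of each template and 35 long-range cycles, I can't expect failure.

Those products can then turn into other things. Incomplete strands can reanneal out of register or on the other switch region, making shortened products and mu-delta chimeras. These would probably be minor on the gel, but could resemble real junctions even after sequencing. Water blanks would reveal none of this.

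So my youngest calves should show strong germline bands despite having no switched cells: two, each about 400 bases longer than its switch region, or one if they comigrate, perhaps with a fainter smear below. Older calves will look much the same. I need to move the primers into unique sequence, upstream of the duplication at mu and downstream of it at delta, confirm that non-lymphoid DNA gives no product, and then sequence candidate junctions.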